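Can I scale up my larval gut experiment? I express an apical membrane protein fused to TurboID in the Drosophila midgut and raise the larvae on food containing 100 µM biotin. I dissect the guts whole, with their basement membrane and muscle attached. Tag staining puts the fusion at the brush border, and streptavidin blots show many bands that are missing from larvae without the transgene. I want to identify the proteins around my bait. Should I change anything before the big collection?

Keep your present labelling conditions and collect the replicates, because the enzyme you chose is a biotin ligase.

An epithelium sitting on basement membrane does call for caution when the enzyme is a peroxidase. HRP converts biotin-phenol into radicals, and with 500 µM substrate for one minute, the brightest label can end up on matrix several micrometres from the bait. Excess radicals probably exhaust nearby targets and diffuse until they meet others. Negative controls still look clean, so people using HRP, and presumably APEX2, need to cut substrate or reaction time until the biotin image matches the bait.

TurboID uses ATP to activate biotin for attachment to lysines. It makes no radicals, so the attached basement membrane gives you no reason to run that dilution series.

Carry on with the normal workflow. Take the routine streptavidin image, process the no-transgene larvae in parallel, and include a TurboID reference targeted to the same compartment. Then enrich on streptavidin beads, wash stringently and rank proteins by their enrichment over those controls.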